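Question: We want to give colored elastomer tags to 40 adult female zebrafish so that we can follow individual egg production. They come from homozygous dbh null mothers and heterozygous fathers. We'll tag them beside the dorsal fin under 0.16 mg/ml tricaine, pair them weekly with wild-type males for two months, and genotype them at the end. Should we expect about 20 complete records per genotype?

Best answer: That assumes that both genotypes come through ordinary handling equally well. Husbandry routines are worked out on normal animals, and a mutant that looks healthy may still be unable to tolerate them. If it drops out before being identified, you are left with a smaller group made up of whichever individuals were hardiest.

Half of your females should be homozygous, and your schedule exposes them to two hazards. Adults of this genotype often die after 0.16 mg/ml tricaine, and they sometimes die during or shortly after mating. Expect roughly 20 heterozygous records but fewer homozygous ones, which may not represent the genotype fairly. Both observations come from a single laboratory, without death rates. The anesthetic deaths are unexplained, and stress is only a possible reason for the mating losses.

Anesthetize all 40 at 0.08 mg/ml from the outset, using 4 ml of buffered 4 mg/ml stock plus 196 ml of system water. Homozygotes survive this for fin clips, but confirm that each fish is unresponsive before tagging, and ask your vet about alternatives if tagging needs longer or deeper anesthesia. Take the genotyping clip in the same session so that every loss can be assigned. For the pairings, raise spare females, handle them as little as possible, and check them after every spawning.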